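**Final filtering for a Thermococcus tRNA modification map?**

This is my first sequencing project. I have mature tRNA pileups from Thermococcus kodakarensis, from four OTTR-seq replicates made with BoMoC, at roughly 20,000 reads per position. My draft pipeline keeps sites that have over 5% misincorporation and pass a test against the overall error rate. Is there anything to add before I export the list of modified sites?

Yes, split both filters by reference base. The rate filter matters most, because 5% lies within the background range for G and C, which dominate your tRNAs.

Fixing only the test won't do it. Unmodified sites differ in their error rates, and 20,000 reads will readily show that a noisy G is above the G background. Four replicates will just repeat that bias.

For each base, let t be the 75th percentile of its rates. With k mismatches in n reads, use p = BetaCDF(t; k + 1, n − k + 1). After Benjamini–Hochberg correction, sort sites with adjusted p < 0.05 like this:

| Reference | High confidence | Moderate confidence |
|---|---|---|
| G or C | Above 10% | 10% or less |
| A or U | Above 5% | 5% or less |

Export the tiers separately, as the moderate one mixes artifacts with weak, real signals. Also remove recurring shadows around strong sites and short repeats, using mapped tRNAs as a guide.

These are rules of thumb. View each base's rates on a log axis, and tighten its cutoff if plenty of background gets through.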